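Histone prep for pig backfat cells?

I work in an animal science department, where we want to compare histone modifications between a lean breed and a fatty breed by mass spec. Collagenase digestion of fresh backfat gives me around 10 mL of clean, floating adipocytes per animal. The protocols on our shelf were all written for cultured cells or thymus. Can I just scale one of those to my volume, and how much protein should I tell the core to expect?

Those protocols probably begin by isolating nuclei, and that is the stage to drop. Break the cells in acid and deal with the fat second. Adipocytes tend to give poor, erratic nuclear preparations, so going direct can yield two or three times as much protein.

You might expect a filthy extract, but nearly all of an adipocyte is one lipid droplet. The oil separates by itself, and most nonbasic proteins in the scant cytoplasm are insoluble in acid.

1. Drain away the wash medium thoroughly.
2. Add 0.33 M (0.66 N) H₂SO₄. A volume equal to the packed cells is a reasonable first guess. Only water dilutes it, so final molarity = 0.33 × acid volume / (acid volume + leftover aqueous volume). With 10 mL of acid and 1 mL of leftover liquid, you have 0.30 M.
3. Dounce right away, using five strokes.
4. Spin at 250 × g for 10 minutes and pipette off the oil.
5. Save both the pellet and the watery layer, as histones may be in either. Mix them and transfer to a fresh tube.
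6. Rotate gently at 4°C for 2 hours.
7. Spin at 100,000 × g for an hour at 4°C. Test any slower spin before relying on it.
8. Precipitate the supernatant with 25% TCA, and measure the redissolved protein by Bradford against albumin.

Tell the core to expect something like 100 µg, provisionally. Histones should supply around two-thirds of the Coomassie signal, although globins, fatty acid binding protein and ribosomal proteins can hide in the same bands.

Those expectations rest on limited experience with human cells, so verify them in pig. Divide one preparation between a few acid volumes and blot each extract next to whole cells. Load the same cell equivalents, because equal protein loading would conceal losses. You want virtually all the H3 and 70% or more of the H2B. Stay with fresh isolated cells, since intact or frozen backfat would need its own validation.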